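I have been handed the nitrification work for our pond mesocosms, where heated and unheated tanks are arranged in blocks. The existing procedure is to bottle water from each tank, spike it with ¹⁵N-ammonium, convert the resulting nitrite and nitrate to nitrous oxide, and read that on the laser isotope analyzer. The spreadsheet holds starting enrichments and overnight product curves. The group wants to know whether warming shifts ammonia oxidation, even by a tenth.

A tenth is what worries me. The spreadsheet treats ammonium's ¹⁵N fraction, F, as fixed, but plankton keep taking up tracer and releasing unlabeled ammonium. Suppose F decays exponentially to two-thirds of its starting value in cool water and to half in warm water. Identical true rates would then look about 12% apart. Neither blocking nor a precise analyzer would remove that, and the curves would still look straight.

So I need a design that can expose it.

First, I will split each tank's water into two sets. One gets ¹⁵NH₄⁺ and ordinary nitrite, and the other gets ¹⁵NO₂⁻ and ordinary ammonium. Our ponds are nutrient-rich, so matched additions of 1 µM each should do.

I will sample at zero and three later times for the concentrations and ¹⁵N fractions of nitrite and nitrate, treating nitrate aliquots with sulfamic acid to destroy nitrite. If I can get F at those times too, I will divide the ammonium-labeled slopes by its time average.

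The nitrite-labeled set frees me from F altogether, because ammonia oxidation shows up there as incoming unlabeled nitrite. Taking f as nitrite's mean ¹⁵N fraction over an interval Δt, I will calculate:

- Nitrite oxidation = Δ[¹⁵NO₃⁻] / (f × Δt).
- Ammonia oxidation = Δ[¹⁴NO₂⁻]/Δt + (1 − f) × nitrite oxidation.

This assumes nothing else makes or consumes nitrite. With algae present, I must confirm that the ¹⁵N leaving nitrite reaches nitrate. I should also check that oxidation is fast enough to dilute the nitrite measurably. If ammonium is subsaturating or differs among tanks, I will compare first-order rate constants as well.

Finally, I will put the two warming effects side by side. If the gap between methods changes with temperature, I have a treatment-dependent bias. I will claim a small effect only if it survives correction or the nitrite estimate. Meanwhile, I am marking the spreadsheet values as apparent rates that cannot separate oxidation from dilution.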